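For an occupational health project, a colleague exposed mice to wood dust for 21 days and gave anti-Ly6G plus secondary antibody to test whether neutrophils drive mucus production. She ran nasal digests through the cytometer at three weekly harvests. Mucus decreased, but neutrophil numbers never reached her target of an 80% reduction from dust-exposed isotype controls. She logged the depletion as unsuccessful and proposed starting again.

She should reanalyse first, because a disappointing total can hide near-complete loss of Siglec-F+ neutrophils when Siglec-F− ones persist. Support for that pattern is limited and mixed, so her data must decide. After gating tissue neutrophils by intracellular Ly6G, she should separate them by Siglec-F and compute 100 × (1 − mean treated count / mean concurrent control count) for both subsets at every harvest. The 80% target applies to each. If one stayed depleted, the reduced mucus implicates it, although the other may also contribute.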